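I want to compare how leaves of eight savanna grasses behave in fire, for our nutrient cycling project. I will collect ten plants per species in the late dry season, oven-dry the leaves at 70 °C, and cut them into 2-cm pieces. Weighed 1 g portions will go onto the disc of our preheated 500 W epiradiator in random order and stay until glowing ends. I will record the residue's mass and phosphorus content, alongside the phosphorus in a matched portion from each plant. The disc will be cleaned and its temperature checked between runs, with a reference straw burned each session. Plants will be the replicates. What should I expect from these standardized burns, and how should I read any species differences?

Each gram of late-season leaf probably holds only 0.3 to 1 mg of phosphorus and will leave perhaps 50 to 150 mg of residue. Both are measurable. Random order, temperature checks and the reference straw should handle drift, so I am more concerned about what is left to differ between species.

Drying removes differences in moisture, chopping removes most of the architecture, and the disc keeps supplying heat whether or not the fuel could sustain a fire. By waiting until glowing ends, I will take all eight grasses close to complete combustion. Residue mass should therefore mostly reflect mineral content, especially silica, with some remaining char. Two grasses with identical phosphorus but 5% and 15% ash would differ threefold in residue phosphorus concentration without either losing any.

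I also expect most phosphorus to stay on the disc. Its surface should be at several hundred degrees, where phosphate bound in ash is not very volatile, although flaming and glowing spots will run hotter. A gram of leaf makes little updraught, whereas a savanna fire can carry much of its ash away. My true losses may be only around a tenth, though that is a rough guess, and errors of 5% in each of the two assays would give about 7% uncertainty per burn. Ten plants will reduce that scatter, but they will not remove a bias. If silica-rich ash resists digestion, I could mistake undissolved phosphorus for a species-specific loss.

I will run the burns as a measure of residue yield and phosphorus retention under near-complete combustion, using a digestion or fusion that dissolves silica for both leaves and residues. I will compare species by total phosphorus recovered as a fraction of that loaded, expecting high and similar values. Differences in residue will point mainly to leaf composition, and similar retention will not mean that these grasses burn alike or return equal phosphorus in the field.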